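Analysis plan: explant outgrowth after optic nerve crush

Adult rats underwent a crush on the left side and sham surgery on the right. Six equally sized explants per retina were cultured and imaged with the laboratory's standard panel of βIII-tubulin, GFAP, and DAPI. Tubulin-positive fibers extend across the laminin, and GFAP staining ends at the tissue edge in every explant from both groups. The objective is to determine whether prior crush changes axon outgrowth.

The primary outcome will be total βIII-tubulin-positive area outside each explant. This measure can mislead when tubulin-expressing Müller cells and astrocytes migrate onto the substrate, as happens after ischemia, and crossing counts of GFAP-negative axons are then needed. In these cultures, GFAP stays within the tissue in both groups, so area is a suitable measure of axons.

An analyst blind to surgery will apply one threshold to all images and exclude the explant body. Areas will be averaged per retina, and the mean within-rat difference will be reported with its 95% confidence interval.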